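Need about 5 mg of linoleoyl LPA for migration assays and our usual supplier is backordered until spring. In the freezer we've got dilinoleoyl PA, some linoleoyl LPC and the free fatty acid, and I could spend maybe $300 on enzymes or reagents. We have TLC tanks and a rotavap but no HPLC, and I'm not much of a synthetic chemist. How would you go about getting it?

I'd digest the LPC with Streptomyces chromofuscus phospholipase D, which works in water and should fit your budget.

Try 0.5 mg first, then disperse 12 mg in 3 mL of 50 mM Tris, pH 8, with 5 mM calcium chloride. Add roughly 100 units and shake at 37 °C under nitrogen, since linoleate oxidises. Check hourly by TLC in chloroform/methanol/acetic acid/water (50:30:8:4) until the LPC disappears. Cloudiness is normal.

Add EDTA to 10 mM, acidify to pH 2, extract twice with water-saturated butanol, wash with water and evaporate. Use preparative TLC if LPC remains. Quantify by phosphate assay, store under nitrogen at −80 °C, and include an extracted enzyme blank in your migration assays.

If you're short of LPC, digest 20 mg of PA with pancreatic PLA2 and purify by TLC.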